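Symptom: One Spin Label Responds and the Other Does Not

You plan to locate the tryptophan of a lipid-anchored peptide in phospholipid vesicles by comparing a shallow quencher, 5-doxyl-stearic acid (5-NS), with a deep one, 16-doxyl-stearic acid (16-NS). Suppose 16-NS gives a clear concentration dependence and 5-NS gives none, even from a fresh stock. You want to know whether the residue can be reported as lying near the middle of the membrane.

Assign no depth from this result. An anchored peptide's tryptophan can respond this way while at least partly exposed to water. It happens in lifetime measurements on self-assembling, PEG-linked VIKI peptides with POPC, where it requires the cholesterol or tocopherol tag. With other sequences, linkers, anchors or lipids, take the pattern as proof of neither burial nor exposure.

The cause is unsettled. The 16-doxyl group may bend up to the interface, although that would not explain the silence of 5-NS. Alternatively, 16-NS may enter peptide aggregates while free peptide contributes to the exposure signal. The procedure is the same in either case.

1. Measure access from water with acrylamide, which enters bilayers poorly. Prepare 5 μM peptide with and without 0.5 mM vesicles, plus matching samples of untagged peptide. Titrate with excitation at 290 nm. Fit I0/I = 1 + Ksv[Q], where I0 and I are intensities without and with acrylamide at concentration [Q].

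2. Record spectra of 10 μM peptide in 2 μM dodecyl maltoside, with and without 2 mM lipid, and calculate their centers of mass. Nonpolar surroundings usually cause a blue shift. A red shift, with Ksv retaining most of its buffer value, indicates at least partial exposure. Both readouts average bound and free peptide.

3. Verify binding by titrating peptide into di-8-ANEPPS-labeled vesicles, with solvent and free-tag controls. A decrease in the 455/525 nm excitation ratio at 670 nm emission reveals interaction even when tryptophan intensity titrations are inconclusive. It does not supply the fraction bound in your quenching samples.

4. If steps 1 and 2 conflict, titrate 16-NS into peptide without vesicles. Quenching there means the probe needs no bilayer to reach the residue, so isolate vesicle-bound peptide and measure again.

In your report, replace the proposed midplane location with the exposure from steps 1 and 2 and the binding result from step 3.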